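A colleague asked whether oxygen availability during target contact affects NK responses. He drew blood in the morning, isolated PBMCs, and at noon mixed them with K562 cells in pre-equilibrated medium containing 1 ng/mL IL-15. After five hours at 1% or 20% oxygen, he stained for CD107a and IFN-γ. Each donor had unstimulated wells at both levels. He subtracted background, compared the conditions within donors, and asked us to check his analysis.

His analysis is appropriate. Comparisons like this become misleading when PBMCs have spent about a week in low-dose IL-15. By then, normoxic NK cells have divided and apparently lost cytokine output, while hypoxic cells have barely divided. The IFN-γ difference can reverse and degranulation can look equal, which is why suppression after culture is better sought on day 3.

These cells, however, were drawn and assayed on the same day. Both arms came from one suspension, and five hours is too short for resting NK cells to go through rounds of division. His control has had no opportunity to drift in that way, so a division dye or a second harvest would add nothing to his question.

He should proceed as planned, dividing the background-subtracted percentage at 1% by that at 20% for each donor, showing both values, and using a paired analysis. A difference can be read as an acute effect of the oxygen condition on degranulation or cytokine production. His conclusion should name those readouts, since he did not measure target death.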